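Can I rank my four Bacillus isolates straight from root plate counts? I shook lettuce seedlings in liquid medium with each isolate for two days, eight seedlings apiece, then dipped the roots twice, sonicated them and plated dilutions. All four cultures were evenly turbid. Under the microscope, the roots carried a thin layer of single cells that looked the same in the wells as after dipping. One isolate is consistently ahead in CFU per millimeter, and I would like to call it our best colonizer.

A washed-root count includes only the bacteria that stay on through the wash. That matters when a strain forms flocs and builds a thick, fragile biofilm, because much of its population can fall off before plating. You would then also need to test how well it spreads to a sterile seedling.

Your isolates grow dispersed, however, and their thin coatings look unchanged after dipping, so your counts are a fair comparison. Rank by mean log CFU/mm, report the variation among seedlings, and call the leader your best colonizer under these conditions.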